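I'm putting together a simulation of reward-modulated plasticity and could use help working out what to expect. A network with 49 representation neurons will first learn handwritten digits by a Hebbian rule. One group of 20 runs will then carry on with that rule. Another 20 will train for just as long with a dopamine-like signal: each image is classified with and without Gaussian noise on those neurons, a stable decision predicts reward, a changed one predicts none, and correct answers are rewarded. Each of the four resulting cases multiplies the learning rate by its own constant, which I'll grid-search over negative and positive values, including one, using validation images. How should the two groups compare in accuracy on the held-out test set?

The useful starting point is that your search contains the control: setting all four constants to one recovers Hebbian learning, provided noise is handled the same way in both groups. With equal training time and a reasonably large validation set, the selected rule should be at least about as good. It also has information the control lacks. Hebbian learning places the 49 neurons according to how common image patterns are, so some will respond to mixtures of similar digits, such as 4 and 9. Reward lets you pull a neuron towards images it gets right and push it away from those it gets wrong.

I did wonder whether a yes-or-no prediction throws away too much, since a graded probability would scale each update by how surprising the outcome was. To erase the benefit, though, that simplification would have to remove most of the useful teaching signal. The direction of the update comes mainly from whether the answer was correct, which you retain. Also, images near a decision boundary flip more often under noise, so confidence still enters on average across presentations. A graded version might add a little, but is unlikely to change the ordering.

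Negative learning rates could also destabilize the weights. That would matter if all the useful settings were unstable, but errors should be a minority after pretraining, so modest negative updates will be outweighed by positive ones. Keep the weights bounded or normalized, and validation will reject settings that collapse.

I would expect the dopamine group to have clearly higher test accuracy, by roughly several percentage points and possibly around ten, depending on the readout and noise level. The Hebbian group should stay near its plateau. The winning constants will probably be strongly positive for unexpected rewards and negative for expected rewards that fail to arrive. The gain will show the value of reward feedback as a whole, without isolating the contribution of prediction.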